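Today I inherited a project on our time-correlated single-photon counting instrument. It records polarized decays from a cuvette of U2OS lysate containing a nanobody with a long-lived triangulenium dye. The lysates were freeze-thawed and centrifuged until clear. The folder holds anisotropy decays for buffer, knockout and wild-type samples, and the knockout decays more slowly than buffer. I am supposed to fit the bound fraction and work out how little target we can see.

I could assign the slow knockout decay a fixed background component, but that would build a possibly removable effect into every fit. Scatter should mostly appear around the excitation pulse. A slower decay suggests hindered rotation, and my first suspects are DNA and RNA left in solution after the spin. Time resolution does not stop a slowed free probe from resembling a bound one.

I will make fresh lysate with 5 mM MgCl2 and EDTA-free inhibitors, then split it. Half gets a Benzonase-type nuclease, and both halves spend 90 minutes at 37 °C before spinning. With an irrelevant nanobody carrying our dye, I will compare each against buffer and increase digestion until the decay stops changing. An immunoblot will show whether the target remains intact and soluble.

Any improvement is only nuclease-sensitive background, because this comparison cannot separate viscosity from dye binding. For leftover signal, I will check probe-free lysate and then nonspecific binding. After that I can calibrate in digested knockout lysate and divide 3.3 times the blank standard deviation by the slope.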